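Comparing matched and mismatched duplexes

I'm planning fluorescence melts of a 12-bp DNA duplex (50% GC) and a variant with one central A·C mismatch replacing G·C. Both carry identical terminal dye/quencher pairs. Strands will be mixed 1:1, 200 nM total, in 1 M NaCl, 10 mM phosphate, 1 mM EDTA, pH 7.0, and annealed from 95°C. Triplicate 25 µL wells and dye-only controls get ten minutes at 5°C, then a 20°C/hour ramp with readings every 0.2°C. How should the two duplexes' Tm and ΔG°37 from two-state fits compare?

Two-state fitting requires the strands to stay near equilibrium during the ramp. In 1 M NaCl, short oligonucleotides associate at roughly 10⁶–10⁷ M⁻¹ s⁻¹. With 100 nM of each strand, the relaxation time near Tm is then about one to ten seconds. At 20°C/hour, this produces a lag below 0.1°C. Even tenfold slower association would leave it negligible beside the mismatch effect.

Terminal dye and quencher contacts can stabilize a duplex by a few degrees. However, both duplexes have the same labels and ends, well away from the mismatch, so this contribution should largely cancel in their difference. The dye-only wells account for the dye's own temperature dependence.

Protonation can stabilize an A·C wobble, but at pH 7.0 it recovers only a small part of the pairing and stacking energy lost with G·C.

The mismatched duplex should therefore be clearly less stable. As rough, sequence-dependent estimates, the matched duplex should melt near 50–55°C and the variant 15–20°C lower, leaving adequate baseline above 5°C. The variant's ΔG°37 of formation should be about 4–5 kcal/mol less negative, for example −10 against −14.5 kcal/mol, and the fits should reflect a true equilibrium difference.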